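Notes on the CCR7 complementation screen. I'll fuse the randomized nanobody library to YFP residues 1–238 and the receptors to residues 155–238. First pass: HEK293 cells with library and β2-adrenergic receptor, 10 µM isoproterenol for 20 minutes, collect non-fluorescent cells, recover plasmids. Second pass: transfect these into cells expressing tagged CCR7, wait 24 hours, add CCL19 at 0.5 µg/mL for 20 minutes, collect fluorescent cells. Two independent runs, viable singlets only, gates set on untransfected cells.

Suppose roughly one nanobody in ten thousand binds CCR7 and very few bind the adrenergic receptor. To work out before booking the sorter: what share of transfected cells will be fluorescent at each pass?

Let's imagine that our gates looked perfect, yet the recovered clones didn't bind CCR7. Untransfected cells only tell us about autofluorescence, so they cannot reveal a library fusion that glows by itself. Could ours? A true N-terminal fragment, such as residues 1–154, is dark without its partner, as is our receptor's 155–238 fragment. But YFP is 238 residues long. As written, we have fused every nanobody to the complete protein, which folds and fluoresces without any receptor.

Now we can follow the sorts. In the first pass, our dark gate collects untransfected cells, weak expressers and clones with frameshifts or stops, so we discard the useful library and enrich broken plasmids. In the second, any intact plasmid that slipped through makes its cell fluorescent regardless of binding or CCL19.

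So we should expect nearly 100% of cells expressing an intact fusion to fluoresce at both passes, instead of almost none followed by roughly 0.01%. The share of all transfected cells in the second pass could be lower, depending on how many defective plasmids we recovered, but it will say nothing about CCR7 binding.

Before booking, we should sequence the vector in case 1–238 is a slip in the notes, and otherwise rebuild it with residues 1–154. The library alone should then be dark. We should also gate against a non-binding nanobody paired with receptor, because spontaneous assembly of proper halves could easily exceed one in ten thousand.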